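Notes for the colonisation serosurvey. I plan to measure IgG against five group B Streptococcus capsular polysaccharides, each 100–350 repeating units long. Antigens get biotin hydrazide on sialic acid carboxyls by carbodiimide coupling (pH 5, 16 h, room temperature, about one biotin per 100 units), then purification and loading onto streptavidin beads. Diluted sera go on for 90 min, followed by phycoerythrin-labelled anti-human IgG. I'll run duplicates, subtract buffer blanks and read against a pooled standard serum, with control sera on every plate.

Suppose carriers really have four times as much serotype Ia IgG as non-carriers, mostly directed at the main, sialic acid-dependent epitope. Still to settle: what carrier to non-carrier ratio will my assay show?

Let's imagine we get the wrong ratio while every plate passes. What could our controls miss? The standard and control sera see the same modified antigen as the samples, so consistent epitope damage could go unnoticed. We are also coupling through the very sugar that the main epitope depends on.

How much have we changed, though? With one sialic acid per repeat, one biotin per 100 units means roughly one to four per chain, leaving about 99% unbiotinylated. Even if each streptavidin attachment hides several neighbouring repeats, most of the chain stays accessible. To flatten the ratio, we would need to lose so many epitopes that antibodies to other determinants dominated. A modest loss affects both groups and the standard alike.

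Could the chemistry do damage that the biotin count misses? Carbodiimide can leave N-acylureas or lactones, and acid can release sialic acid. But pH 5 at room temperature is mild for that linkage, and such sparse coupling gives us no reason to expect wholesale side reactions. Near-complete inhibition by unmodified Ia polysaccharide would be a useful confirmation.

Finally, buffer blanks miss serum IgG sticking to the beads. Background equal to the non-carriers' specific signal would turn four into 2.5, but that should mainly concern sera near the detection limit, and antigen-free beads would reveal it.

We should therefore expect a carrier to non-carrier ratio of about four, using concentrations interpolated within the standard curve's working range. The sparse biotinylation should preserve that difference.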